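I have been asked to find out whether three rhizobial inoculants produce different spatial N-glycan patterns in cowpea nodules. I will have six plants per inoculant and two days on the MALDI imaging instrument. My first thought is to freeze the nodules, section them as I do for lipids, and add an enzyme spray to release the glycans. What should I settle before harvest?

My lipid routine could leave me nothing to compare. Fresh-frozen soybean nodules yield no identifiable glycans, while formalin-fixed, paraffin-embedded ones yield dozens, and I needn't know why to plan around it. I'll fix and embed, dry the slides directly after acidic retrieval with no water exchange, and use PNGase H+, which together beat the usual PNGase F routine for glycan variety.

Labs disagree about frozen tissue, and cowpea might differ, so I'll first compare matched frozen and fixed spares. Unless frozen does as well, all three inoculant groups go into paraffin.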